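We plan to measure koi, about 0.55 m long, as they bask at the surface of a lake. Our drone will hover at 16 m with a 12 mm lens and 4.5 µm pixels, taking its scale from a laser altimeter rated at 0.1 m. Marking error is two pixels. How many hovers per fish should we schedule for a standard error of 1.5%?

I checked your height first, since a fixed error in a short scaling distance becomes a large percentage of every length. Over water, effective laser height error is probably 0.3–0.4 m, which would explain why dolphins photographed through a 25 mm lens are measured more precisely from 45 m than from 16 m.

Climbing only helps, though, while height error outweighs marking error. With your small fish and wide lens, each animal spans about 92 pixels, so marking contributes 2.2%. A height error of 0.35 m also contributes 2.2%. That balance is where their combined effect is smallest, so stay at 16 m.

Together they give about 3.1% per measurement. Schedule five separate hovers per fish, which should give about 1.4% if posture adds little.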